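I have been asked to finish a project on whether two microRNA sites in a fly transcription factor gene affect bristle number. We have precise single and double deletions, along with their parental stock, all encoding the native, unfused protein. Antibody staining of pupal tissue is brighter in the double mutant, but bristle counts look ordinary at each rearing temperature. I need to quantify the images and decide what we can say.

More protein with no visible defect makes me ask whether the extra protein is fully active. That becomes a concern when regulatory edits are made in a fluorescent knock-in, because a tag can weaken a protein just enough to keep an excess below the threshold for a phenotype. These flies make the native protein, however, and the fluorescence comes from an antibody applied after fixation. There is no tag to hide anything, so the existing stocks are the right ones to score.

I will subtract background from each image and divide the mutant signal by the parental signal, matching pupal age, cell type and staining conditions. I will then compare bristle counts with the parent at each temperature and report the differences with confidence intervals.

If the counts hold up, I can write that deleting the sites raises protein abundance without detectably changing bristle number under these conditions. I will stop short of calling the sites dispensable, since a parallel repressor could be covering for their loss.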